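A process that has supposedly been stopped often carries on at a rate that matters. In cultured cells, the inhibitor LDN-193189 abolishes one growth factor's signal to SMAD1/5 proteins but only weakens another's, possibly because a neighbouring receptor still reaches them. Anyone assuming a complete block can underrate that pathway.

Likewise, diluting away radioactive amino acids should end protein labelling in trypanosomes. In some lines it continues, possibly from an internal reserve, and makes protein transport look slow. Both methods trust an unmeasured zero.

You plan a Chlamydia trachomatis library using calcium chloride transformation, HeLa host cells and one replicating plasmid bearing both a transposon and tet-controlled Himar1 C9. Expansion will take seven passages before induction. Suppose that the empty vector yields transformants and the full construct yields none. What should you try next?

Withholding inducer is another unmeasured stop, and whatever escapes it acts in every generation. Repression stands in for the drug or the dilution, and background transposition for the lingering signal. Hyperactive C9 probably destroys its donor or disrupts essential genes, making successful DNA delivery look like failure. Unlike the other cases, a second block isn't enough: with a riboswitch added, C9 transformants can still die out.

Use the most active enzyme that your host stably tolerates.

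1. Replace C9 with E137K, keeping glutamine at position 131.
2. Control it with both the tet promoter and a theophylline riboswitch.
3. Passage under selection beside empty vector at least seven times.
4. Sequence induced and uninduced samples, counting unique chromosomal junctions.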